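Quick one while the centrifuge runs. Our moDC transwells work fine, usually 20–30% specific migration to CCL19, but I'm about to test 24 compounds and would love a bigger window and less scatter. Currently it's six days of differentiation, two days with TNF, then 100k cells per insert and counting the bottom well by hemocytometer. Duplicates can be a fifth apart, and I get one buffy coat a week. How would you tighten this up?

I'd adjust maturation to widen the window and replace the hemocytometer to cut the scatter. Counting 100 cells carries about 10% sampling error, which alone could explain your duplicates.

1. If IL-4 stays in during maturation, try washing it out thoroughly and continuing with just GM-CSF and TNF, since it can lower CCR7 and raise background migration. You can also mature with 1 µg/mL PGE2 alongside TNF, optionally with IL-1β and IL-6 at 10 ng/mL each. Compare each change with your current prep first, since gains vary and PGE2 can raise background too. Skip PGE2 if your compounds target prostaglandin or cAMP signaling, or if you're looking for enhancers.

2. Count by flow with counting beads and a viability dye, collecting at least 2,000 cells in control wells. Recover stuck cells with 2–5 mM EDTA. An ATP luminescence assay is faster, provided the compounds don't affect metabolism.

3. In the same pilot, try CCL19 at 10, 30, 100, 300 and 1000 ng/mL for 90 minutes and three hours. Screen just below the plateau, where inhibition shows best.

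4. Move to 96-well inserts with 5 µm pores and about 25,000 cells each. Triplicates of 24 compounds leave 24 wells for controls and need roughly three million DCs, usually within one buffy coat's yield. Remix the cells often and check for bubbles under the membranes.

5. Pretreat for 30–60 minutes and put compound in both chambers, with DMSO matched at 0.1% or less. Spread vehicle and no-chemokine controls across the plate, and include cells pretreated with pertussis toxin as an inhibition control. Check viability in parallel, because toxicity looks like inhibition.

Run all 24 on each of three donors, normalizing to each donor's vehicle wells, then do dose responses on the hits. Freeze spare monocytes each week so that follow-up needn't wait for blood.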